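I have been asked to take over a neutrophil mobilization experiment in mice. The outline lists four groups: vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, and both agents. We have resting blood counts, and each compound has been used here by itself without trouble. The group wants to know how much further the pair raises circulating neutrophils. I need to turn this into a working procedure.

My instinct is to load one syringe and spare each mouse a needle. But tolerating each compound does not mean tolerating both. Given simultaneously, these doses can kill quickly, even in wild-type controls, whereas they have caused no apparent harm when spaced apart. Timing therefore comes before everything else.

First, I will write on the dosing sheet that AMD3100 goes in 20 minutes before intravenous CXCL1. Two syringes used back to back will not do. I have no grounds for shortening the gap or reversing the order.

Second, I will try this in a few mice using our routes, with humane endpoints already agreed. I will stay with them after CXCL1, and any distress means stopping to rethink dose, route and interval. This check matters because the warning rests on slight evidence, mainly from irradiated, marrow-reconstituted mice, and experience elsewhere is mixed. It may not apply to ours, but waiting costs little.

Third, every animal will get two injections, with vehicle replacing any omitted agent. I will call the second injection time zero.

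Fourth, I will take small blood samples before any dosing and at one, two and three hours to find the peak. CXCL1 alone should give around eight times baseline, and AMD3100 something similar. The spaced pair should give about 10 to 14 times baseline, which is roughly additive and no more than about double a single agent. I will dilute those samples twofold more and adjust after the pilot.

Fifth, I will divide each absolute neutrophil count by the same mouse's baseline. I will report the counts too, since a small denominator inflates the ratio.

Finally, I will confirm that the combination mice stayed well and that their counts exceeded those of both single-agent groups.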